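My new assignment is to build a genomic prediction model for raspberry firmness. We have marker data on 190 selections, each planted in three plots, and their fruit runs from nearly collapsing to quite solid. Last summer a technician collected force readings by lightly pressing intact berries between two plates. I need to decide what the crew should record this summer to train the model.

A berry can fail because its skin tears or because its flesh gives, and different genes may govern each. The plates return one number that may mix both with size and turgor. In strawberry, separate hand scores can carry far more genetic signal than compression does. That evidence is limited and may not transfer to raspberry, so I need my own comparison.

I'll train the crew together on two nine-point scales, rubbing for skin strength and gently squeezing for flesh firmness. Ripe fruit will go through the plates first and be scored the same day, with assessor and picking date recorded.

For each trait I'll fit genotype as fixed, with date and assessor random, to get adjusted means. Refitting genotype as random gives the genotypic and residual variances for H² = Vg/(Vg + Ve/r), where r is my three replicates. Then I'll correlate genomic predictions with held-out means over about 100 random 80:20 splits. We stop hand scoring only if the plates do at least as well on both heritability and prediction.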